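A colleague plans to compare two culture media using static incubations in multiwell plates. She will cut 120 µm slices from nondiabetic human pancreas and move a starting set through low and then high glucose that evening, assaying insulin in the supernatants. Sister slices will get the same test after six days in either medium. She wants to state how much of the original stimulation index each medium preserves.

The starting test should move to the following evening. In perifusion, human slices give a lower index on the day they are cut than after 24 hours in culture. Plate incubations rely on the same tissue and the same kind of ratio, so she should expect the effect there too. A low shared baseline would leave the ranking of the media within a donor unchanged, but would overstate how much both preserve.

She should rest all slices in one common medium for 24 hours, test the baseline set, and then assign the others to the two media. Washes and incubation times should match throughout. Each final index should be divided by the same donor's rested index and reported with absolute insulin from the low- and high-glucose wells.

Extra rinsing is a tempting shortcut, but washout alone does not seem to replace resting. Leakage from damaged cells is also only one possible explanation, with temporary stress being another. I recommend proceeding with the baseline rescheduled to 24 hours after cutting.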